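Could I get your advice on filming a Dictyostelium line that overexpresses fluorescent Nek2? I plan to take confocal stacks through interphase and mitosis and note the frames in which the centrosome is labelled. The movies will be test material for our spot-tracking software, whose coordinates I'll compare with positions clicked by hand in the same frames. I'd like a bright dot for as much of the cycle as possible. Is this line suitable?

Yes, use it. Overexpressed Nek2 sits at Dictyostelium centrosomes throughout the cycle, which is a problem when someone reads that as the native protein's timing. You are comparing two ways of locating the same fluorescent dot, so the reason it is there has no bearing on your result, and its persistence helps you.

Choose cells with a clear spot, set the exposure below saturation, and record your stacks through division. Click the centrosome positions, run the tracker on those frames, and report its position error and the fraction of spots missed.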